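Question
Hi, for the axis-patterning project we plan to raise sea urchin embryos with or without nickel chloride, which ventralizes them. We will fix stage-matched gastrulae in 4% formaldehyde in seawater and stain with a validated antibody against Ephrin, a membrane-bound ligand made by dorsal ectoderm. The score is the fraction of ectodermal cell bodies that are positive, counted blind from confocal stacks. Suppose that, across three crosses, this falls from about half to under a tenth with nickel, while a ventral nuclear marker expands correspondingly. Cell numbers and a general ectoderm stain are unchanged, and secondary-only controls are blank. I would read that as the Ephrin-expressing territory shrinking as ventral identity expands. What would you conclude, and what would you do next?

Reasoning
The proposed reading requires that fewer positive cell bodies really means a smaller share of the ectoderm expressing Ephrin.

A ligand can mislead as a territory marker if it travels away from the cells that make it. Ephrin is membrane-bound, however, and scoring cell bodies largely excludes signal on long processes. A change in how far the protein spreads is therefore a poor explanation for a fall from half to under a tenth.

Nickel could delay development or kill dorsal cells. Stage matching addresses delay, while unchanged cell numbers and general ectoderm staining argue against tissue loss. Neither explanation readily predicts a corresponding gain in ventral nuclei.

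A staining artefact is also unconvincing. The antibody is validated, secondary-only controls are blank, both groups receive the same fixation, and the general stain indicates comparable preservation and access. Blind counting across three crosses makes scorer bias or one unusual batch unlikely.

The closest alternative is that nickel lowers Ephrin below detection in cells that otherwise remain dorsal. With Ephrin as the only readout, that would be hard to exclude. Here an independent marker, in a different cellular compartment, moves in the opposite direction by a matching amount. Simple dimming would not produce that, whereas the known ventralizing action of nickel would.

None of these alternatives survives well enough to justify another control. The result would support, with high confidence, the conclusion that the Ephrin-expressing territory shrinks as ventral identity expands. That is a statement about the distribution of cell identities, and it does not depend on Ephrin having any causal role in setting the axis.

The experiment should go ahead as designed. If the numbers come out as described, the next step is to report both marker fractions for each cross and carry that interpretation forward into the axis-patterning project.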